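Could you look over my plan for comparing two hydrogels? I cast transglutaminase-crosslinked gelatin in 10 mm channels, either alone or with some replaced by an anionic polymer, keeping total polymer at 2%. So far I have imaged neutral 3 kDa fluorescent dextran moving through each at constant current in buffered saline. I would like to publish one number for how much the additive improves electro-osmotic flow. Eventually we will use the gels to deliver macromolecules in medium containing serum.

The most valuable addition is a range of tracer sizes, because a single number may not describe these gels. Between 3 and 70 kDa, dextran can lose about half its apparent mobility in plain gelatin while gaining about half in a polyacrylate blend. Your small tracer could therefore miss the benefit for macromolecules by a factor of three. Matching polymer content does not ensure matching pores, even at 2%.

1. Run neutral 3, 10 and 70 kDa dextrans in both gels, adding one near your cargo's size if necessary. Use at least three channels per gel for each.

2. Switch to your serum-containing medium now, since mobility can be substantially lower there than in saline.

3. Measure each gel's resistance R and calculate E = IR/L from the current I and channel length L. Anionic polymers lower resistance, so equal currents give unequal fields. Recheck R during long runs, because a rise may mean the additive is escaping.

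4. Follow each front with the field on, then for the same duration with it off to estimate diffusion. Convert the two speeds to apparent mobility with μ = (v_on − v_off)/E.

5. Plot μ against size for each gel, letting the slopes differ in sign. If larger dextran moves faster, test it for residual charge, but keep in mind that the increase may be real.

6. Report the charged-to-plain ratio at every size. With S defined as a gel's large-tracer mobility over its small-tracer mobility, ratio_large = ratio_small × S_charged/S_plain. One ratio will serve only if the S values agree within error.

7. Wherever mobility changes with size, describe your result as tracer transport, since it cannot be read as fluid velocity.

Support for the reversal is narrow, and findings vary between labs. Let your own plot decide, and repeat it whenever you change polymer, density or crosslinking.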